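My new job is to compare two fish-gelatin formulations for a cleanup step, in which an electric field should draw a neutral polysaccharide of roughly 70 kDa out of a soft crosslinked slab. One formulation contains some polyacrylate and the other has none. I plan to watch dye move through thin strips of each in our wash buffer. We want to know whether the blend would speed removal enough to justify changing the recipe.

I first need to decide what the dye is standing in for. We are removing a large molecule, so a neutral 70 kDa dextran is my best starting choice.

A small dye is tempting, but in dilute transglutaminase-crosslinked gelatin, big dextrans are slower than little ones, and in gelatin-polyacrylate the order flips. That can shrink the apparent benefit of the blend about threefold, enough to make me reject a useful recipe. I cannot assume that factor for our fish-gelatin formulations, and results are mixed across labs anyway. I will check by putting 3 kDa dextran in neighboring strips.

For each size I want three or more strips of each formulation, all in wash buffer, and I will check the dyes for residual charge. I will measure resistance and length to get E = IR/L, follow the fronts for matching times with power on and off, and take (v_on − v_off)/E.

That gives me two blend-to-plain ratios, which stay separate unless they agree within error. My recommendation on the recipe will follow the large dextran.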